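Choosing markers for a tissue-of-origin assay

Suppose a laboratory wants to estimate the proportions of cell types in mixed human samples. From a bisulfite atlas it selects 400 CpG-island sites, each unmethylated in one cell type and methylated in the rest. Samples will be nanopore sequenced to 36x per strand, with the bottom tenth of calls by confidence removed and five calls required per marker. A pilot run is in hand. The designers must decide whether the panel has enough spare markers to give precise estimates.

The number of spares depends on how many markers remain readable. If rejected calls were scattered evenly, filtering would cost fewer than one marker in a hundred. In practice rejections pile up at particular positions, probably because their signal is persistently ambiguous. Neither assuming a higher average rejection rate nor buying more depth reliably deals with such positions.

Before examining a pilot, expect filtering to remove roughly one island site in ten, or about 40 of these markers, in addition to ordinary coverage losses. Unmethylated sites appear to be at greater risk. This matters here because the unmethylated state identifies each cell type.

Next, replace the expectation with a measurement. Set the confidence cutoff on the entire genome, and use the same strand handling as the finished assay. With N total and V passing calls at each site, calculate:

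Filter dropout = count(N ≥ 5 and V < 5) / all sites in the context.

Evaluate this for the panel, for islands, for bins of GC content, and for CpG-rich and CpG-poor promoters, divided at an observed-to-expected CpG ratio of 0.6. Tally sites with N < 5 separately.

Then estimate power and precision by simulating mixtures with the values of V observed at the markers. Add markers for any cell type that falls short.

Surviving markers also need checking. Flag those whose rejected share, (N − V)/N, is above the genome-wide share, and estimate the proportions again without them. Chance alone flags many, although the set as a whole can be less trustworthy.

If too few markers remain, evaluate another caller or a gentler cutoff, without presuming that unfiltered calls are sound. Compare lost, flagged and unflagged markers separately with matched bisulfite data where possible, since markers reported by both methods cannot reveal what is missing.

Evidence for the one-in-ten figure is limited, so measure afresh for other caller versions, chemistries or pooled strands. An even-scatter model is justified only when rejections per site look binomial.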